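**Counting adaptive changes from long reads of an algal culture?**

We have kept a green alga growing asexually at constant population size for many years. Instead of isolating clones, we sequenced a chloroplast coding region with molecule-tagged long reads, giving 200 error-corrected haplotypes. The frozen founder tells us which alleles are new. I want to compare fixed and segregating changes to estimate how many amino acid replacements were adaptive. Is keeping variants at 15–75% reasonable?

**Best answer**

Check before dropping the top end. Your haplotypes are fully linked, so sweeps can fix mildly harmful passengers. Variants above 75% reveal that relaxed constraint, and without them you tend to count passengers as adaptive.

Split unfixed derived variants into low (<15%), medium (15–75%) and high (>75%) classes. With A meaning non-synonymous and S synonymous, get R = PA/(PS + 1) from each class's variant counts. Get W by averaging i × (number of variants on i haplotypes) across the class, zeros included. Bootstrap whole haplotypes for:

- D1 = R(low) − R(medium)
- D2 = WA(medium) − WA(high)
- D3 = 2WA(high) − WA(medium) − WS(high) × R(all)

Your estimate is a = kA − kS × R(window), where k counts fixations.

If D1 is clearly positive and the 15–75% estimate is positive, **keep everything unfixed from 15% upward**. Near-zero D1, negative D2 and positive D3 indicate competing beneficial clones, so keep 15–75%. Strongly negative D2 with D3 ≤ 0 indicates background selection, where both windows can badly underestimate, whatever D1 shows.

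Report both windows, since this guidance rests on simulations.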